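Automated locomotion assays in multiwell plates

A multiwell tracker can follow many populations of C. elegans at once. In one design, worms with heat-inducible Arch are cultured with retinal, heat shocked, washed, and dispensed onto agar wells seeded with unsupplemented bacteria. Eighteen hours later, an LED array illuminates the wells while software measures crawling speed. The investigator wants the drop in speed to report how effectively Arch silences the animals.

A drop in speed arises when light strikes Arch that has bound retinal. After washing, free retinal apparently lasts only about 6 hours, while Arch needs about 12 to become fully effective. This design therefore yields essentially no paralysis.

Supplement the wells' bacteria with 500 µM all-trans-retinal, or keep feeding it for 24 hours after induction before dispensing. Loaded Arch remains functional for at least a day. Because these timings have limited support, check unresponsive wells by supplying retinal for 3 hours, enough to load existing protein, and measuring again.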